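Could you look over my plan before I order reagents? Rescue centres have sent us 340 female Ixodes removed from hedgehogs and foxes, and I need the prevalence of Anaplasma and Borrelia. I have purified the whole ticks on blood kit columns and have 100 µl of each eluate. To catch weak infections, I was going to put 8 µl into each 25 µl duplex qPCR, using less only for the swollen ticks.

Use 2 µl, in duplicate, for all of them. Even flat ticks can give inhibitory extracts after attaching to a host, despite column purification. Typically a target vanishes altogether in some extracts while others show normal Cq values, so 8 µl could quietly lower your prevalence.

Not every laboratory sees this, so check yours. Take 40–50 negative extracts spanning both hosts and all feeding stages. Spike both targets into the mix and test 2, 5 and 10 µl beside a spike-only control. Count failures for each target separately, and accept only a volume with none, going lower if necessary.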